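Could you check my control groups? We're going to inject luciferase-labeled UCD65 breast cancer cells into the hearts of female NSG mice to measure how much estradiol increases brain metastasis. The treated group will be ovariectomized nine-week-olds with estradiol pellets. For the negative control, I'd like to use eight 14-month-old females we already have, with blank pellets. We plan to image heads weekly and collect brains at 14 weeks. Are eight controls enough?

Those older mice will not be a negative control. Estradiol drives UCD65 metastasis in young mice, but in NSG females over a year old the line grows without supplementation, even after ovariectomy. Expect extracranial disease in essentially all of them and brain lesions in about four fifths, with slower brain progression than in your pellet group.

1. Pilot your cells without estradiol in aged and young ovariectomized mice for three to four months. If the aged mice show more growth, plan from their rates. If the young match or exceed them, aging may be unnecessary for growth. If neither develops disease, verify the cells in young supplemented mice. If you skip the pilot, plan for systemic disease.

2. Separate age from estrogen status. Use ovariectomized mice under 12 weeks with and without estradiol, and expect brain lesions in about half even without it. If age also interests you, add unsupplemented mice over 52 weeks with and without ovaries.

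3. Size each aged group as N = k/(s × p), where k is the number of affected survivors needed, s is survival and p is incidence among survivors. Allow for about a third dying of age-related causes. Ten survivors with brain lesions require 10/(0.65 × 0.8), or 20 mice. Your eight would give about four.

4. Inject 500,000 cells into the left ventricle, and image head and body separately against tumor-free background. Give every group humane endpoints for systemic burden, 15% weight loss, neurological deficits, and difficulty eating or drinking.

5. Count lesions blind in six 20 μm sagittal H&E sections, 300 μm apart, from one hemisphere.

Take your estradiol effect from the two young groups, with the blank pellets going to young ovariectomized controls. Enroll the older females only as a tumor-bearing group with full monitoring.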